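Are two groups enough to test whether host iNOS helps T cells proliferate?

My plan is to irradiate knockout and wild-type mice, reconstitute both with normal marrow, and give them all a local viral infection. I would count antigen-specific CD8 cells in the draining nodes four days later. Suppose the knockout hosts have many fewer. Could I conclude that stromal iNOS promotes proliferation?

Best answer: Every mouse in your design is infected, so you cannot tell how much the nodes swell. That matters because irradiated iNOS knockouts given normal marrow fail to trap lymphocytes. Their day 4 specific counts are far below those of control chimeras, while intact knockouts exceed wild type about twofold.

Add uninfected animals to both groups, irradiated together and given the same marrow. Count total and specific cells from identical node sets, and compare the infected-to-uninfected fold change in totals. If it is clearly lower in knockout hosts, leave the stromal contribution unresolved. Also run unirradiated mice of both genotypes and check that the effect goes the same way, even if swelling looks fine. To pursue the cell type, try cell-specific deletion without irradiation.

Is that sure to work? You can rely on the controls to expose failed swelling, though they won't repair it or distinguish poor recruitment from weak priming. Deletion is only worth trying, and its result needs comparing with the intact knockout too. Add the controls now, and make no proliferation claim from low counts alone.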